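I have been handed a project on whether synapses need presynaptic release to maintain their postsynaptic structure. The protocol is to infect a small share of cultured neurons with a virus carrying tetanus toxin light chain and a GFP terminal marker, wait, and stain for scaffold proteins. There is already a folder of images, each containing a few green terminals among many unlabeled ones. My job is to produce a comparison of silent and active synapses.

First I need to decide which synapses I can honestly call active. The unlabeled ones are tempting, because they share a dendrite with the green ones. But seeing GFP takes many molecules, whereas a little protease can work through a terminal's VAMP2. Many dark terminals could be silent. Throwing out dim ones will not help with those that have no signal at all.

If a fraction f of my controls is silent, I recover about (1 − f) of the real difference. With half of them silent, I would lose half the effect, and measuring more synapses would just make the wrong answer more precise.

So I need controls that have never met the toxin. I will infect sister cultures on one day, giving some the toxin virus and others a matched virus with only the reporter, at similar sparseness. In both, I will accept only synapses clearly touched by a green terminal, which also matches the neuron types the virus favors. The receiving cell must have no GFP in its soma or dendrites. Coverslips will be my units and preparations my blocks.

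How bad is the existing folder? The warning rests on a qualitative observation in one culture system, so I should measure it here. I will stain extra coverslips for bassoon and intact VAMP2, pick terminals without viewing VAMP2, and then count the fraction lacking it in three sets: dark terminals in toxin cultures (q), green terminals in those cultures (s), and terminals in toxin-free cultures (b). Then f ≈ (q − b)/(s − b). A small f would make the old images usable. Until I know, a null from them settles nothing.

I also need FM dye loading under depolarization to confirm the block, including before synaptogenesis if we make developmental claims. Finally, I will compare network activity between groups, remembering that separate dishes alone cannot prove an effect is local to the synapse.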